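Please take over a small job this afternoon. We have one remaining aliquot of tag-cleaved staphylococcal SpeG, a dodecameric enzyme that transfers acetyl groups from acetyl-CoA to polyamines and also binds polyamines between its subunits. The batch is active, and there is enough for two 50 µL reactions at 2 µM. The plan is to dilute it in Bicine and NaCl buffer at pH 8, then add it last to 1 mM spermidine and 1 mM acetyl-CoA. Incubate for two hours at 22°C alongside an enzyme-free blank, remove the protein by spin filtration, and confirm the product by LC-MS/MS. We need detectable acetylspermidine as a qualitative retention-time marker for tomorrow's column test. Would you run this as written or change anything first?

Each 50 µL reaction contains 50 nmol of each substrate and 0.1 nmol of enzyme, taking 2 µM to mean subunits. Complete conversion would need 500 turnovers per site in 7,200 seconds, or about 0.07 per second. A marker needs much less. Even 1% conversion gives 10 µM acetylspermidine, which should remain readily detectable by LC-MS/MS after a tenfold to hundredfold dilution.

The sites between subunits could withhold substrate or carry product onto the filter. However, one or two sites per subunit would hold only 2 to 4 µM. Even if the stated concentration refers to dodecamers, capacity is a few tens of micromolar against a millimolar polyamine pool. Adding enzyme last might produce a lag while those sites fill, but even several minutes would take little from a two-hour incubation. Preincubation therefore offers no clear gain.

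The reaction could also stall as CoA accumulates or acetyl-CoA hydrolyses. Substantial CoA inhibition would require product to have formed already, and spontaneous thioester hydrolysis at pH 8 and 22°C is too slow to exhaust the donor. Some chemical acetylation of spermidine is possible, but the blank will reveal it, and it would not spoil a retention marker.

The opposite risk is that a long incubation converts the desired product into diacetylspermidine. With only one donor equivalent, eliminating the monoacetyl pool would require the second acetylation to be far faster than the first. That is unlikely, since acetylation removes a positive charge that favours polyamine recognition. SpeG enzymes are known to be capable of acetylating either end of spermidine, so N1 and N8 isomers may both appear, but the request does not depend on a single isomer.

Finally, Bicine and NaCl will pass through the filter and could suppress ionisation. The expected product level leaves ample room for the dilution normally used before injection.

None of these possibilities justifies altering the use of the last aliquot, and detectable product is very likely. The reaction should be run as written.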